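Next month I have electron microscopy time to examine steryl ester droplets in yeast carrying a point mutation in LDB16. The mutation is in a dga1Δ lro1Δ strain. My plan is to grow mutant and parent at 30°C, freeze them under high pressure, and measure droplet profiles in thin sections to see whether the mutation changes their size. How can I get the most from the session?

Freeze cells that have spent 24 hours growing at 37°C. With steryl esters as their only store, cells grown at 30°C offer few droplets to section, and even complete loss of seipin function has a modest effect. Higher resolution cannot recover a phenotype that has barely developed. The warmer culture makes more ester, and seipin complex defects emerge as very small and oversized droplets.

Add a full LDB16 deletion in that background. Set up three cultures per genotype at OD600 0.1 and 200 rpm in 2% glucose synthetic medium lacking inositol, with companions at 30°C.

Before freezing, establish that the cells are stationary and viable, then view an aliquot in 1 µg/mL BODIPY 493/503. Warming should have multiplied the parent's droplets, and the deletion should look distinctly wrong. Otherwise, a normal point mutant tells you little.

Sample sections randomly and compare the entire spread of sizes. Off-center cuts underestimate diameter, so take whole-cell sizes and counts from confocal stacks. Also check that the mutant protein remains stable at 37°C.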